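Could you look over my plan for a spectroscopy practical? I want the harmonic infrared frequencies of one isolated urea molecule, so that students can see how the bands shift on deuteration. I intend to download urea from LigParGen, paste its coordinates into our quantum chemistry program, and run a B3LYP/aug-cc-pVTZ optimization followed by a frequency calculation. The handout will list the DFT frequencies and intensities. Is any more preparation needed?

Your plan is sound. LigParGen's urea is a concern when its parameters supply the forces in a crystal or solution simulation. There it is effectively a different force field from tabulated OPLS-AA and, for example, makes aqueous solutions too dense. You are taking only coordinates. DFT supplies every force and energy from then on, so the generated charges and Lennard-Jones terms never enter your handout.

Proceed in the usual way.

1. Open the coordinates in a viewer. Confirm that the molecule is urea, that all its hydrogens are present, and that the length units match your input settings.

2. Specify a neutral singlet and optimize at your chosen level, using tight convergence and a fine integration grid. Soft vibrations are sensitive to numerical noise. Leave symmetry unconstrained so that the molecule can relax freely.

3. Calculate frequencies at the optimized geometry with the same functional, basis set and grid. Changing these would leave you slightly away from the stationary point.

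4. Check that all 18 vibrational frequencies are real. A perfectly flat starting geometry can converge to a saddle point. If you find an imaginary frequency, displace the atoms a little along that mode, then repeat the optimization and frequency calculation.

5. Replace the hydrogen masses with deuterium masses and redo the vibrational analysis with the saved force constants. You need no new optimization, because isotopic substitution leaves the electronic energy surface unchanged.

6. Animate the modes and pair them by their motions, since deuteration can change their order and mixing.

7. Label the results as harmonic values for an isolated molecule, and state any scaling factor. Students should expect differences from a spectrum of solid urea, where hydrogen bonding shifts the bands.

Keep the LigParGen starting geometry and submit the optimization as planned.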